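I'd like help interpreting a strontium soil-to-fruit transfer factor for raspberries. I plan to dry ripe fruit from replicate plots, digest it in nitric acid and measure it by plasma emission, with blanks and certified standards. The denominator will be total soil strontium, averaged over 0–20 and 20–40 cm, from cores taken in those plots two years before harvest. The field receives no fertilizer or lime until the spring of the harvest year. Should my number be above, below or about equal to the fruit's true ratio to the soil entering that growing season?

The soil cores predate the fruit by two years, so the question is whether total strontium in the top 40 cm could change appreciably in that time. That layer holds roughly 5,000 tonnes of soil per hectare. At an illustrative 100 mg/kg, it contains about 500 kg of strontium. Harvested fruit and pruned canes remove perhaps tens to hundreds of grams per hectare each year, and leaching would typically take no more than a kilogram or so. On those rough figures, two years would change the pool by under 1%, well below the ordinary variation between cores. Exchangeable strontium can shift faster, but you are measuring the total. Lime and phosphate fertilizer can add strontium, but none is applied between coring and the start of the season you are using as your reference.

Your number should be about equal to the true ratio. Divide each plot's fruit concentration by its depth-averaged soil concentration, both in mg/kg dry mass, and report the mean and spread across plots along with the sampling dates.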